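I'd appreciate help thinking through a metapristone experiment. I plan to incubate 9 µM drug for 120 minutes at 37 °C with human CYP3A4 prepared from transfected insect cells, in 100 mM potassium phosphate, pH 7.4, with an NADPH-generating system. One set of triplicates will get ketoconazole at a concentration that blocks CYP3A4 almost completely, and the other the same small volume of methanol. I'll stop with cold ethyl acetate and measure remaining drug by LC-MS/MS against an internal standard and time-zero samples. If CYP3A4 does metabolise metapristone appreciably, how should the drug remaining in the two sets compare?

More metapristone should remain in the ketoconazole set. Those tubes should stay near the time-zero level, while the methanol controls show clear depletion. How far the controls fall will depend on the amount and activity of your enzyme.

Could the insect-cell material, or chemistry that doesn't need NADPH, consume some drug? It might, but both sets contain the same preparation, buffer and solvent for the same time, so that loss would occur in both. To mimic your result, a background activity would have to be both substantial and blocked by ketoconazole. Insect-cell preparations have very little native P450 activity compared with the expressed enzyme, and ketoconazole would not stop spontaneous breakdown. Any background loss would simply appear as a drop from time zero in the inhibited tubes.

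Express each analyte-to-internal-standard ratio as a percentage of time zero, then subtract the methanol value from the ketoconazole value. A gap clearly larger than the scatter among triplicates is good evidence that CYP3A4 metabolises metapristone, and its size estimates the enzyme-dependent loss over those 120 minutes.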